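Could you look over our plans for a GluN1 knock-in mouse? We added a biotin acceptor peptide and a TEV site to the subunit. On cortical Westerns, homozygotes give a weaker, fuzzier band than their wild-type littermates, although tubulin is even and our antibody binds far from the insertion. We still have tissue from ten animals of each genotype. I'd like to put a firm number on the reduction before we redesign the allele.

Hold off on redesigning until you have measured GluN1 with the tag removed. A small tag can blur a band enough to make normal levels look significantly low. Even tubulin and a distant epitope do not exclude this.

Make new lysates, avoiding SDS, heating and cysteine-alkylating inhibitors. Give every animal's lysate both a TEV digestion and a matched mock incubation. Try 1 µg of TEV per 50 µg of protein for an hour at 30°C, at pH 8 with 1 mM DTT. Digest harder if needed, until GluN1 has no tag signal and forms one band near the wild-type position.

Denature, run all four groups together, and probe the retained portion. Measure whole band regions relative to loading, checking that TEV leaves wild-type signal unchanged. For each treatment, divide the knock-in mean by the wild-type mean and calculate a confidence interval across animals.

Report the cleaved ratio. Recovery to about one points to a detection artifact, while a persistent deficit is probably real. Experience here is limited to one protein, so immunostain sections for native GluN1 too.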